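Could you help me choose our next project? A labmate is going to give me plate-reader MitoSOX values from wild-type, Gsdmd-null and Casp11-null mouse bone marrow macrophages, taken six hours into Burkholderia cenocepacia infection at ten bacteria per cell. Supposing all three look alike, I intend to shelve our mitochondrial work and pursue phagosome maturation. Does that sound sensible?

Hold that decision. Wild-type cells lyse more than either knockout, and similar readings under unequal lysis cannot rule out a role for these genes. With lysis suppressed by glycine, both knockouts read below wild type.

Ask your labmate to plate every genotype, infected and uninfected, with and without 5 mM glycine. It should go in an hour before the bacteria and stay throughout. Assay six-hour supernatants for lactate dehydrogenase to confirm that glycine evens out lysis, then read MitoSOX. Present the protected and unprotected comparisons separately, and choose your project with both in hand.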